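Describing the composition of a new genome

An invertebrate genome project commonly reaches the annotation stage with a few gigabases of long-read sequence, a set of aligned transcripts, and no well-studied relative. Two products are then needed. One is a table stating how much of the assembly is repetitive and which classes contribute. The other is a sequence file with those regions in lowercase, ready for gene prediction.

Both products require two searches. First, run RepeatModeler with LTR discovery, add the clade's curated Dfam families, and run RepeatMasker. This finds interspersed elements and short motifs, but may miss most tandem sequence. In a satellite-rich genome, the omission can reach tens of percentage points. That scale rests on thin evidence and cannot serve as a correction factor.

Second, replace the interspersed hits with Ns in a copy and search it with Tandem Repeats Finder, using `2 7 7 80 10 50 500 -d -h -l 10`. Test whether a maximum period of 2000 recovers appreciably more on one chromosome. Pool both searches as zero-based BED intervals and merge overlaps.

The repeat fraction is the merged length divided by assembly length, with the extra tandem bases tabulated separately. The same intervals, passed to `bedtools maskfasta -soft` with the original assembly, produce the lowercase file. Inspect unmasked sequence for leftover periodicity, and verify that transcript-supported coding exons are largely spared.

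Class assignments depend on the software, even where interspersed totals coincide. Give ranges from two independent pipelines, and mark best-guess labels for unknown families as provisional.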